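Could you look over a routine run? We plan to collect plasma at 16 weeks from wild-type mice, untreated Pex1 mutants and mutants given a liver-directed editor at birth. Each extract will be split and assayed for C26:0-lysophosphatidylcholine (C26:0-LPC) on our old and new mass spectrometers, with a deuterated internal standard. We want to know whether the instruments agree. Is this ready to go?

You are measuring one minor lipid after repairing one organ. Such a species has its own supply and removal, so it can mislead when taken to represent the organ's recovery. In these mice, C26:0-LPC can stay at untreated levels for months, for unknown reasons, while total hepatic C26:0 approaches normal. Anyone scoring efficacy by it could reject a working treatment.

Your comparison, however, is between two halves of one extract. Whether a treated mouse's level stays high or falls, both instruments receive the same concentration, and your wild-type and untreated animals supply the low and high ends of the range regardless. Persistence may well occur, but it cannot make the instruments disagree. Run the plan as written, and plot each pair's difference against its mean.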